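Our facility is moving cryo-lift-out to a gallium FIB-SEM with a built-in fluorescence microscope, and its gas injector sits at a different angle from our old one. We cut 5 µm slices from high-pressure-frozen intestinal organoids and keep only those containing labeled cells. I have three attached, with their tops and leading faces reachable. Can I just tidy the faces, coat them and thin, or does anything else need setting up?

You also need a stage position that points the slice tops straight at the injector, because they must be coated before you tidy anything. Without that protection, surface irregularities are thought to print into the face however gently you polish. The later coating then contains voids, and thinning produces curtains behind them.

1. From that position, deposit an organometallic platinum cap for around 20 seconds.
2. Bring the grid square to the ion beam. Run a cleaning cross-section through the cap along each leading face at 30 kV and 1 nA, with the depth set near 4 µm.
3. Inspect the faces, and suspect an inadequate cap first if you see grooves.
4. Coat them for around 60 seconds at a milling angle near 10°.
5. Thin stepwise, finishing at 50 pA with 0.4–0.8° of overtilt.

These settings come from one instrument, and not every lab sees a benefit. Use an unlabeled slice to adjust the times until the cap outlasts polishing and some front coating outlasts thinning. Then examine it for voids and streaks by cryo-TEM.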